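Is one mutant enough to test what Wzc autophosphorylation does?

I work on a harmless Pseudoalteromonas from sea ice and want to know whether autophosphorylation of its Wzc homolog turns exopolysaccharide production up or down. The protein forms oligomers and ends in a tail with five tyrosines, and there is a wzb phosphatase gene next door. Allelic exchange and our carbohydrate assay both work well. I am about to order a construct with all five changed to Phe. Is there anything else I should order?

Yes, and give priority to constructs that leave those five alone. A tail tyrosine's OH can anchor it to the neighboring Wzc. Both Phe and phosphotyrosine can spoil that anchor, so your intended "off" mutant might act "on" and give you the answer backward.

Order an alanine replacement of the catalytic Walker A lysine, found by alignment, and a wzb deletion. Install them separately and together. Deleting wzc won't substitute, since that can disable export itself.

Run your assay against wild type. Phosphorylation is inhibitory if the lysine mutant overproduces and the wzb mutant underproduces, and stimulatory if they swap places. Two underproducers could mean cycling, lost protein or impaired nucleotide binding. Expect the double to track the lysine mutant if Wzb acts by opposing Wzc.

Check Wzc levels by western blot, and compare phosphotyrosine in the two strains lacking Wzb, because even wild type may look blank.

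Trust the Phe construct only if it matches the lysine mutant. Nobody can promise a mismatch, as the evidence for it comes from one organism, but this comparison will tell you.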